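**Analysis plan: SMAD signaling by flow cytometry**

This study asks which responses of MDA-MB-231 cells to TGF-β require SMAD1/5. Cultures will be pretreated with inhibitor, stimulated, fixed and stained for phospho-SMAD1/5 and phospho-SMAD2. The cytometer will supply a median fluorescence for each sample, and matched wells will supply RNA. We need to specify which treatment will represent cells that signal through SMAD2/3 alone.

The natural first choice is 1 µM LDN-193189, validated against BMP4. We will retain that check of drug activity, but the same dose leaves part of the TGF-β-induced signal, perhaps because TGFBR1 phosphorylates SMAD1/5 held by inhibited ACVR1. Genes sustained by this remainder could be misclassified as independent of SMAD1/5.

Our primary treatment will therefore be 1 µM LDN-193189 plus SB-431542, titrated around 0.125–0.25 µM. Controls will be unstimulated cells and TGF-β with vehicle, either drug alone, or 10 µM SB-431542, which blocks both arms. We will fix at the peak of a pilot time course, expected near one hour, so that natural decay is not scored as inhibition.

For each stain, median fluorescence will give the remaining response:

(inhibited − unstimulated) / (TGF-β with vehicle − unstimulated).

We will adopt the lowest dose giving approximately zero for phospho-SMAD1/5 and approximately one for phospho-SMAD2. ID1 and ID3 induction should drop sharply. Any loss of JUNB induction will prompt a lower SB-431542 dose. Key findings will be confirmed by deleting SMAD1 and SMAD5.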